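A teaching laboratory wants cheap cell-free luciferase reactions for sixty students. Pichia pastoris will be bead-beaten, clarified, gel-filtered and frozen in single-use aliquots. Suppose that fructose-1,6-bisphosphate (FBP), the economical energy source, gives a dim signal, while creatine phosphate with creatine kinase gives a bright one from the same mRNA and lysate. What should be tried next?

Degraded mRNA is the usual suspect, but the bright reaction clears it.

Notice instead that two unlike candidates share one preparation. Whichever it suits less will be underrated. An antibody that blocks a human protein after incubation on ice can likewise seem inactive against the mouse version, which it binds more slowly, until the incubation is warmed.

Here the shared step is gel filtration. Creatine phosphate comes with its own enzyme, whereas FBP needs the lysate's glycolysis, which probably loses small molecules on the column. The class could end up buying kinase needlessly.

Remake the lysate without gel filtration or dialysis, and retest both sources at 20 mM in 35% lysate, with no-template controls. On limited evidence, this can reverse the ranking in Pichia, with FBP yielding about twice as much. Adding back NAD and phosphate appears to be no substitute, and NAD can lower yield in unfiltered lysate.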